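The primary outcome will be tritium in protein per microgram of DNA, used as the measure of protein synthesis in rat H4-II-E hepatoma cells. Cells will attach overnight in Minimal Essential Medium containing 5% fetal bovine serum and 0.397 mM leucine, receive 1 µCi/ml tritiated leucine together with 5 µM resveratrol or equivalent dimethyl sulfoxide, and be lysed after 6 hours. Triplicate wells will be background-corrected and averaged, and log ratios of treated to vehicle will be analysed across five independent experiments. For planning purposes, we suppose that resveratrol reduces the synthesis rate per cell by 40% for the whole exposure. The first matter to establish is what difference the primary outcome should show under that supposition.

Your numerator reflects labelled protein accumulated over six hours, while your denominator reflects the DNA present at the end. It is worth asking whether slower proliferation could shrink the denominator and hide the effect. To cancel it, treated wells would need about 40% less DNA without a matching loss of counts. Assuming a doubling time of roughly a day, vehicle wells gain only about 19% in six hours, and those extra cells also incorporate label. Even immediate, complete arrest in treated wells would therefore move the ratio only from 0.60 to roughly 0.65.

The counts also depend on the specific activity of intracellular leucine, so altered uptake or proteolysis could in principle mimic inhibition. However, 0.397 mM leucine provides a large reservoir that exchanges within minutes and is little depleted in six hours. Precursor labelling should be similar in both groups, and without a change in synthesis you would expect a ratio near one.

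Degradation or secretion will remove some labelled protein, but similar fractional losses cancel in the ratio. Resveratrol would have to change those losses greatly to rival a 40% effect, and nothing here suggests that it does.

You should plan for about 40% less tritium per microgram of DNA with resveratrol. That is a treated-to-vehicle ratio of about 0.60, or a natural log ratio of −0.51 (−0.22 in base ten). Any slowing of DNA accumulation would trim the reduction by only a few percentage points.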